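Bacteria grow right up to an agar well loaded with a hydrophobic peptide, while a clear ring surrounds a well containing much less. This can happen with a perfectly good antibiotic. The cause is unknown, but testing the large dose alone would mean missing the compound.

In protein nuclear magnetic resonance, a similar deception is understood. Folded molecules clump, their slow tumbling erases signals from the core, and the protein looks unfolded. Dilution and mild detergent can restore the peaks. Both cases warn against judging an association-prone material from concentrated samples alone.

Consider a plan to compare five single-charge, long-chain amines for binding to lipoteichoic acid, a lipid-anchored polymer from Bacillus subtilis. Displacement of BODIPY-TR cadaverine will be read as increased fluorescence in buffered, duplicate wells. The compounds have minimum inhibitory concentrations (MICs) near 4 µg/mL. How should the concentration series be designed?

Both amine and target can assemble into clusters, and whenever that is possible, more material may yield less signal. Lost fluorescence would be the equivalent of the absent ring or erased peaks, causing us to underrate binding. Only the dilution remedy carries over, because added detergent could itself disturb probe binding.

With lipopolysaccharide as the target, these kinds of amine can displace much probe at one quarter of the MIC, then show falling fluorescence from about twice the MIC, even below their critical micelle concentration. Quenching in mixed micelles is the probable cause.

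For lipoteichoic acid, that is grounds for a check. Titrate two amines from 0.5 to 16 µg/mL with the polymer present. Provisionally choose 0.5, 1, 2 and 4 µg/mL, adjust the series to stay below any peak, and rank at equal molar concentrations.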